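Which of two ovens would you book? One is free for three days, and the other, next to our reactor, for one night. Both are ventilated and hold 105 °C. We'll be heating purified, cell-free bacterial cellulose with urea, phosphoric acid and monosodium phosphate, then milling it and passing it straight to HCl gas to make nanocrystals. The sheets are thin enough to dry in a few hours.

Cell debris often causes trouble with this material, but yours is already purified. The choice turns on your using the heated mixture just as it comes. With no separation step, any additive that hasn't had time to decompose enters the next reaction, and quick drying says little about that time.

The additive here is urea, which breaks down slowly at 105 °C. Undercured cotton, even when white and dry, is blackened instantly and beyond recovery by HCl gas, probably through urea residues. I suspect that your sheets would go the same way after one night, though that needs checking.

Take the three-day oven. Note the initial dry solids and weigh the sheets several times daily, continuing past the linear decline until the readings barely change. Cotton needs two to three days, but your geometry may shift that. Then try an offcut in the gas. If it stays pale, proceed, and if it blackens, keep curing the others.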